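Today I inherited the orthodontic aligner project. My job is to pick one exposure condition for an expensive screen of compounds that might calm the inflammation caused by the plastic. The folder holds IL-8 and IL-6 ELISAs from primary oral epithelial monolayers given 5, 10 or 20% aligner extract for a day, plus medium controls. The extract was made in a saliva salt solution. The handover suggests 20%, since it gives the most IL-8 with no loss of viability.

Before choosing, I need to know what produces that IL-8. Saliva salts alone can give a graded rise over this range, up to 15-fold or so, and viability would not warn me. I could spend the whole budget finding compounds that suppress a response to the extraction fluid.

So I will start with saliva that has never touched an aligner, at 1, 2.5, 5, 10 and 20%, beside medium. I will measure every screening endpoint, trying supernatants neat, 1:5 and 1:25. Each condition then gets its own ELISA dilution, with at least 15-fold headroom for IL-8 in the blanks.

I will write down a tolerance from control variability before looking. Blank divided by control is my vehicle effect, and the highest percentage within tolerance becomes my working level. I cannot assume that 5% will pass.

Would adding mucin and enzymes help? Probably not by itself, since complete saliva can raise epithelial IL-8 while lowering IL-6, and can raise both in gingival fibroblasts. I have to settle recipe, percentage and model together.

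If affordable, I prefer full-thickness tissue with complete saliva, which is closer to the mouth and seems free of a consistent IL-8 rise. Its IL-6 may still fall. I would titrate 20–100% apically against buffer, keeping air-exposed tissues to reveal the effect of liquid. If monolayers fail and tissue is impractical, I will extract in medium.

Using less saliva may tempt me to load more plastic. I would then measure the leachates, because recovery need not scale.

Next I will rerun the doses at fixed total saliva, recording concentrations, vehicle effects and extract divided by matched blank. Only a response above that blank justifies screening.

Finally, I need a clear response to a known inflammatory stimulus in the vehicle, and repeats in other donors. My expected magnitudes are weakly supported, and I cannot assume that tissue will detect this product.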